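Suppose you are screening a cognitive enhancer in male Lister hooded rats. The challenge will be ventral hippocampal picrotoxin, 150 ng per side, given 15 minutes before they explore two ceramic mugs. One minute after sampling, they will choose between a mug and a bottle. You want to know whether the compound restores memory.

**What stands out about this dose and site?** The combination reduces sampling and can cause seizure-related signs in most rats, without aversive stress. Lower preference could reflect these effects or impaired recognition.

**Does one minute bypass the hippocampus?** Do not assume so: dorsal muscimol impairs preference at that delay. Include it if dependence matters.

**What comes before screening?** Outcomes vary across laboratories, so compare picrotoxin with saline on sampling, locomotion, preference and 30 minutes of sign scoring. If confounds appear, try a reduced dose with matched sampling, and retest before adding the enhancer.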